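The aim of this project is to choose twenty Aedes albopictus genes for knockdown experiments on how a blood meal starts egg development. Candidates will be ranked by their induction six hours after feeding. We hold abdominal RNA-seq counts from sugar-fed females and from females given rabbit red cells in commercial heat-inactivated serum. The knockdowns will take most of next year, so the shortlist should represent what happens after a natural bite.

Ranking will wait for a matched unheated group. Heating serum can shift hundreds of mosquito genes, including genes for oogenesis and lipid metabolism, mostly toward lower expression. The existing counts could therefore omit the candidates we most need.

We will split never-heated serum from each donor, hold half at 56°C for 30 minutes, and keep half fresh. Both portions will be checked by hemolysis assay and mixed 1:1 with the same washed cells. Sugar and both meals will be fed in parallel, with at least four pools of five abdomens per group collected at six hours. Existing variance will guide final replication.

For each gene, we will estimate three log fold changes with confidence intervals. Unheated versus sugar will determine rank, after false discovery correction. Unheated versus heated will flag sensitivity to preparation. Heated versus sugar will describe only the processed diet.

Evidence for the heating effect is narrow, so we will check how much the two possible shortlists overlap. Finalists will be verified by RT-qPCR, and knockdown females will receive unheated meals.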